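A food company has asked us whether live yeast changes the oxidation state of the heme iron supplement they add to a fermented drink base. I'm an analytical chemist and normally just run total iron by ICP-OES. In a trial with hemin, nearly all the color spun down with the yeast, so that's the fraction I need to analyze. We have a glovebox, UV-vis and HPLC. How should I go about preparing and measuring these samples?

I'd use an anaerobic pyridine hemochrome assay, reading each pellet extract before and after dithionite. The main risk is reducing heme during extraction, so keep it mild, brief and timed. The standard 40% pyridine reagent can make the ferrous signal climb if put directly on yeast, probably by releasing cell reductants.

- Degas reagents and leave plastics in the glovebox overnight. Pellet the yeast inside and wash once with anoxic buffer.
- Resuspend in 10% pyridine with 0.2 M NaOH, aiming for 5 to 20 µM heme. Omit the ferricyanide found in standard recipes.
- Mix for one to two minutes and spin at 13,000 g for two minutes. Combine 500 µL supernatant with 125 µL phosphate-buffered saline and 375 µL of 40% pyridine in 0.2 M NaOH, giving 20% pyridine, and seal in a cuvette.
- Immediately scan from 500 to 700 nm, repeating over ten minutes to check stability. Add a few grains of fresh dithionite and rescan. Total heme follows from baseline-corrected A557, using 34.7 mM⁻¹ cm⁻¹ and doubling for the dilution.
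- Oxidize a parallel aliquot with ferricyanide. The reduced fraction is (sample minus oxidized)/(fully reduced minus oxidized), using A557 minus A540 throughout.

Run triplicates, including time zero, yeast-free drink base and heat-killed yeast. Most importantly, spike hemin into a yeast-only pellet during extraction to measure reduction caused by the workup. If that is substantial, confirm on frozen intact pellets by Mössbauer spectroscopy, which usually needs iron-57 enrichment.

Use ICP-OES to check recovery and HPLC to check heme degradation, since routine HPLC won't preserve oxidation state. Finally, test the actual supplement, which may partition differently from hemin.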